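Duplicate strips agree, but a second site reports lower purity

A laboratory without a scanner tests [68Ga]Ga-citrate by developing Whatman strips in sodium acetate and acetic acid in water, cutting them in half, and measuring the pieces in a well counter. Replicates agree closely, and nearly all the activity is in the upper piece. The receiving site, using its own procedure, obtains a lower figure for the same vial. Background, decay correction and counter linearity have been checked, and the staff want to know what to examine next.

A possible cause is free gallium in the upper piece. In this paper system it can separate into a slow component near Rf 0.2 and a fast one near 0.95, alongside the product. Moving the cut cannot help, and replicates can share the same upward bias.

To test for this, develop and cut a strip spotted only with generator eluate. Activity above background in the upper half would be scored as product in a batch. Not every laboratory sees this behaviour, so check your own strips.

To correct it, replace the paper with iTLC-SG. Use 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water, which should leave free gallium around 0.1 and carry the citrate to 0.9. Repeat the eluate test to confirm that the upper half is clear. Then cut batch strips at Rf 0.5 and calculate 100 × upper / (upper + lower) from corrected counts.

Assess colloid on an additional iTLC-SG strip in acid-citrate-dextrose solution A, using the origin piece's share of the counts. Do not subtract this again from the purity.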